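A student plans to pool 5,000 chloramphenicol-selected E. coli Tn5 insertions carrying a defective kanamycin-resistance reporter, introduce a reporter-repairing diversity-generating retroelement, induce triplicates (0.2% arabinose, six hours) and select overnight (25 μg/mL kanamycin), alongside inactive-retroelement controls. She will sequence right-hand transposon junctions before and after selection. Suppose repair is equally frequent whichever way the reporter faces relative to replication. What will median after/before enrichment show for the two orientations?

The two orientations should show about the same median enrichment, giving a ratio between them close to one.

An insertion's enrichment depends mainly on the fraction of its cells that repair the reporter and then grow in kanamycin. Repair is equally frequent in both orientations, and either one yields the same resistance protein. Individual sites will differ in local expression, copy number and fitness, but with roughly 2,500 insertions of each orientation scattered around the chromosome, both groups sample much the same range of these effects.

Sequencing only the right-hand junction is sufficient, because its position and strand identify the insertion's direction, which can then be assigned relative to fork movement on that chromosome arm. Some junctions amplify better than others, but each has the same sequence before and after selection, so this bias largely cancels in the ratio.

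The shared median need not equal one, since read fractions are relative and highly repaired sites can take a large share. The inactive controls should yield almost no growth, while the active pools should give overlapping enrichment distributions for the two orientations.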